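Maltose-binding protein is used to calibrate molecular distance measurements, because it closes by a known amount on binding maltose. Purified from mammalian cells, however, it can be shut already, probably around a host ligand, so adding maltose changes nothing.

Nitric oxide donors are used to reveal how neurons respond to that messenger. In intact snail ganglia they can do almost nothing, because the tissue releases its own. Inhibiting that release restores the response.

In the ganglia, and probably in the protein too, the supposedly untreated sample has had a dose beforehand.

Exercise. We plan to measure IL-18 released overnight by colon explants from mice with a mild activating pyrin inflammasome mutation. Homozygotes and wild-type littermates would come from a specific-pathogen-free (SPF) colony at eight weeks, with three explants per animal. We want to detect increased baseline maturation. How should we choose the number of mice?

Solution. Sample size depends on the expected difference, and these explants come from tissue already stimulated by commensals. The microbes correspond to the host ligand or native nitric oxide, and the mutation to the experimenter's addition. The difference could approach zero, making even a large study falsely reassuring.

Microbiota-induced IL-18 probably hides mild NLRC4 overactivity in this way: without microbes, the wild-type background nearly vanishes while mutant IL-18 can remain. Pyrin and explants need their own check. Pilot both genotypes from germ-free and SPF donors, since rinsing tissue cannot be trusted to undo earlier induction. Confirm cleavage by blot, average the explants from each mouse, and use the between-mouse variance to size four groups for testing the genotype-by-housing interaction.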